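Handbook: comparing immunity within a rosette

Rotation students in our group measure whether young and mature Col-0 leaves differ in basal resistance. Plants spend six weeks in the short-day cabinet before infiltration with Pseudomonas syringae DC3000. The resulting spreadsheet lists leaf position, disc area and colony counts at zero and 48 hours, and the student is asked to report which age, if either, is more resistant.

These counts arise from both the leaf's defenses and the bacterium's ability to disable them. Wild-type growth can be equal across ages while a coronatine-deficient mutant grows more in young leaves, probably because coronatine suppresses salicylic acid responses.

1. Always include an existing coronatine-deficient strain beside its parent. The mutant provides the main comparison because the parent can obscure differences.
2. Beyond leaf ten, pair full-sized, nonsenescent leaves with leaves dividing over most of their area. Sharing plants controls background variation.
3. Infiltrate at OD600 0.0002 in 10 mM MgCl₂, comparing day-zero counts to exclude unequal dosing.
4. At 48 hours, gather eight four-disc pools per age and strain. Complete three independent experiments to establish reproducibility.
5. Compute young minus mature mean log₁₀ CFU/cm² with confidence intervals, and test age × strain. A positive gap for the mutant alone reveals mature-leaf resistance that the parent overcomes.
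6. Since other groups' results vary, check PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole. Mature leaves should respond more.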